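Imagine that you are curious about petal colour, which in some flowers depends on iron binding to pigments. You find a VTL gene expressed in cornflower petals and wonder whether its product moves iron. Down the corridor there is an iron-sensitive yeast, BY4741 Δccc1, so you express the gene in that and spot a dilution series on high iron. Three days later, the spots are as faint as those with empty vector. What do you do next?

Change the yeast. Get Δccc1 in DY150, which comes from W303, and spot again with empty vector, a positive control and the DY150 parent. Any reproducible gain over the empty-vector mutant counts. Why bother? Because the same plant VTL can rescue there and do nothing visible in BY4741, however many colonies you pick. We don't know why, and the evidence is slim, so compare the two hosts yourself. Until you have, that faint row cannot settle your question. Next time, begin with DY150.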